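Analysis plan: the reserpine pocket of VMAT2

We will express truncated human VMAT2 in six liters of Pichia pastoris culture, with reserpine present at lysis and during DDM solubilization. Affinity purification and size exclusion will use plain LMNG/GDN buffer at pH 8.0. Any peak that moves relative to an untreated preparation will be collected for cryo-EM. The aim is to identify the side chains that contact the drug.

Before freezing, we will incubate the purified protein with 100 µM reserpine for 2 hours on ice. Exposure during extraction alone moves some of this construct into a complex with yeast cytochrome c oxidase that purifies with an empty pocket, although it binds reserpine afterward without a proton gradient. Earlier elution will therefore count as evidence of neither binding nor oligomerization. Because results differ between laboratories, we will measure drug per transporter by LC-MS before and after incubation, removing free drug and subtracting micelle background. The incubation stays unless extraction dosing alone demonstrably fills the site.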